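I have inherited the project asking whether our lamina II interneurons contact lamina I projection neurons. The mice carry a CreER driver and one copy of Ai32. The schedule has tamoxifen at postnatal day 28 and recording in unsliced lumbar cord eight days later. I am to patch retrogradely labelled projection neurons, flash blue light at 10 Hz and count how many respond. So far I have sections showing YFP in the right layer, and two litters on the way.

The date needs changing first. Photocurrent builds for weeks after recombination, probably as opsin accumulates, so fluorescent cells may be unable to fire on day eight. I could miss a real pathway entirely.

A rough guide is I (pA) = 9 × days − 53, giving about 20 pA on day eight and 140 pA at three weeks. It covers only one driver, induced in juveniles, over days 7–24 in unsliced cord at about 1.3 mW/mm². I won't extrapolate it or count on untested shortcuts such as brighter light or a second Ai32 copy.

1. I will allow at least three weeks. Injecting at postnatal day 14 still lets me record at five weeks.

2. I will hold labelled cells at −70 mV, measure peak current during 500 ms of light and plot it against days since induction. That sets one waiting period for all groups.

3. I will estimate what a flash does using ΔV ≈ I × R × (1 − exp(−t/τ)). Assuming 20 pA, an input resistance R of 800 MΩ, a pulse duration t of 5 ms and a membrane time constant τ of 25 ms, I get only about 3 mV.

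4. I will measure spike probability and jitter from rest at 0.1, 2 and 10 Hz under my mapping light. Even with constitutive expression, Nts-Cre cells in unsliced cord often fail at 2 Hz, while calretinin and parvalbumin cells in differently lit slices follow 10 Hz. The reason is untested, so I cannot borrow a rate.

5. I will map at a rate my cells follow, beginning with ten 5 ms pulses at 0.1 Hz. I want short, invariant latencies and confirmation in tetrodotoxin plus 4-aminopyridine, since demanding high-frequency following could exclude direct inputs.

A silent projection neuron becomes interpretable only once I know the interneurons fire.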